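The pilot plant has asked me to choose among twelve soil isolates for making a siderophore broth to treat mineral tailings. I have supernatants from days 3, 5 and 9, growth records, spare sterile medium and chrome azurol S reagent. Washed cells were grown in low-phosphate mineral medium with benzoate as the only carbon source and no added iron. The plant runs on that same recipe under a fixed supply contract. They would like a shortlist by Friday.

Do I need more cultures before I rank these? I would if the question were which isolates can make the most siderophore under any suitable conditions. A capable strain can look empty on one carbon source, and reduced phosphate can hold its yield down. That is when parallel glucose and succinate cultures and a phosphate comparison are worth the work.

Here, however, the plant's recipe is fixed, and these cultures were grown in it. An isolate that excels only on glucose would be of no use to them. The samples already represent the conditions that matter, so I will run the ordinary assay.

1. I will prepare desferrioxamine B standards in the spare medium and use that medium as my blank. I will also check that it reads like water when mixed with the reagent.

2. I will add reagent to the standards, blank and supernatants from all three days in the same proportions, wait for stable color, and measure at 630 nm.

3. If a sample falls beyond the linear range, I will dilute it with water and repeat the reading, using a blank and standards in equally diluted medium.

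4. For each reading, I will subtract the sample absorbance from the blank and divide by the blank. The standard curve turns that fraction into a concentration, which I multiply by any dilution factor.

5. I will order the isolates by peak titer and note the day of each peak, because the plant needs to know when to harvest. These equivalents are only semiquantitative, so close results will share a rank.

Friday's shortlist will name the strongest producers in the plant's medium. I will recommend confirming that the finalists' broths bind the target metal, since the dye reports iron binding. No additional growth media are needed for this choice.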